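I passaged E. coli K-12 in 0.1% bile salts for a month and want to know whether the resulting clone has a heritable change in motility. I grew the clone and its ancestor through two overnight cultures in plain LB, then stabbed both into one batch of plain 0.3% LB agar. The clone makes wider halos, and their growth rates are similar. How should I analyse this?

Comparing halo expansion rates is the usual first choice, and it is right here. It becomes misleading when bile is in some of the plates, where it can soften the agar and widen halos without making cells more motile. Your strains share the same bile-free gel. Losing a temporary bile response is no concern either, because you want an inherited change.

Fit halo radius against time for several independent cultures per strain and compare the slopes. A consistently steeper slope supports a heritable increase in the clone's soft-agar motility.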